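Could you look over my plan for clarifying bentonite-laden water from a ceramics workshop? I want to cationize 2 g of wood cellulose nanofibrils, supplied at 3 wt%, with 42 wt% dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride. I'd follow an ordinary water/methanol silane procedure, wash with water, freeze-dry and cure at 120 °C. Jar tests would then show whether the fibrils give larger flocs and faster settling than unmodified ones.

Make one change: run the reaction at pH 8. Ordinary procedures use pH 4, which in your sequence leaves next to no silane on at least one grade of nanofibril. You would risk dosing negative clay with negative cellulose. At pH 8, that grade comes out positive, with silane that resists both water and ethanol.

1. Disperse 66 g of your suspension in 266 mL methanol.

2. Combine 166 mL of silane solution with 666 mL water, set it to pH 8, and mix for 2 h at room temperature.

3. Stir the two together for 24 h.

4. Centrifuge, wash thoroughly with water, freeze-dry, and cure at 120 °C for 2 h.

The product will include particles about 10 µm across and is said to redisperse somewhat incompletely, so run a jar without clay to avoid counting those as flocs.

Since your grade could differ, try scaled-down portions at both pH values first. After water and ethanol washes, require a positive zeta potential and infrared bands near 2850 and 1467 cm⁻¹ beyond those of unmodified fibrils. Keep pH 4 only if it passes. Otherwise, commit the full 2 g at pH 8 as soon as that portion does.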